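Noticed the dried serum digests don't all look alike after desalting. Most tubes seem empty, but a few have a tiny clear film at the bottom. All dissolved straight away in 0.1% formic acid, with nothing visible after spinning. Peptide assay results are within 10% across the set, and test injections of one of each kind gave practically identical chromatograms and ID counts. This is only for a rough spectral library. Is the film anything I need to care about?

No, the film is nothing to worry about. Dried peptides can form a clear film or be practically invisible, depending on how the last droplet dries. Yours dissolved immediately, the peptide amounts agree and both kinds ran alike, which covers what matters for a spectral library.

Go ahead and run or pool them as planned, with no extra cleanup. Freeze any leftovers in low-binding tubes, ideally as aliquots at −80 °C, in case you want to extend the library later.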